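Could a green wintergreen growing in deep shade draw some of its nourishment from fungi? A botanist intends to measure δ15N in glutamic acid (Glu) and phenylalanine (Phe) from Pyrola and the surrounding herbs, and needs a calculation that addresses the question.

Plants wholly fed by fungi exceed nearby autotrophs by around 10‰ in both compounds. Trophic position depends on their difference, and (Glu + 10) − (Phe + 10) = Glu − Phe, so the rise vanishes.

To preserve it, subtract an outside reference: ε = δ15N(Pyrola) − mean δ15N(same-plot autotrophs), once per amino acid, using fungus-free leaves from replicated plots. Application to green plants is preliminary, and ε reveals neither the degree of dependence nor the form of nitrogen received. Check both values against the autotrophs' scatter, and report them instead of inferring nutrition from trophic position.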